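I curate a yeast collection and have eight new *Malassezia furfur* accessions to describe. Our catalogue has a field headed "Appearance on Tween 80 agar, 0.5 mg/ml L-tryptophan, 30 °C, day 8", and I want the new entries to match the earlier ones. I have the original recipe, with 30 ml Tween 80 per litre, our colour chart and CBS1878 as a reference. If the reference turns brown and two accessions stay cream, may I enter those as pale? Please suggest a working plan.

Keep the medium and conditions exactly as they were for the earlier entries. That is what makes the field useful, and it means that a cream accession is correctly entered as pale.

Tween 80 agar causes trouble when its colours are used to compare what isolates are capable of producing. CBS14141 appears weak on it at up to 0.5 mg/ml tryptophan but browns dose-dependently on peptone-free modified Dixon or minimal agar, while CBS1878 browns on all three. For a comparison of capacity, one would use either of those other bases against tryptophan-free plates, and leave an isolate unclassified if it had only been seen pale on Tween 80 agar. Your heading, however, asks for appearance on a named medium under stated conditions. A pale entry makes no claim about any other medium, so you can proceed as usual.

1. Make the agar from your original recipe, with 30 ml Tween 80 per litre and 0.5 mg/ml L-tryptophan. Add no supplements, since the new plates need to match the old.

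2. Inoculate the eight accessions by the catalogue's customary procedure, and include CBS1878 so that you can compare this batch with its existing description.

3. Incubate at 30 °C and read on day 8, as the heading specifies.

4. Confirm that the reference has its usual appearance, then match each accession to the colour chart under your normal lighting.

5. Write down what you see in the same vocabulary as the earlier records. Use descriptive words such as "cream" or "pale", which is all the field asks for.

6. Keep the full heading attached whenever the entries are printed or exported, so that readers know the conditions.

No second medium is needed for this job. If those two accessions are cream on day 8, record them as pale and publish the entries.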